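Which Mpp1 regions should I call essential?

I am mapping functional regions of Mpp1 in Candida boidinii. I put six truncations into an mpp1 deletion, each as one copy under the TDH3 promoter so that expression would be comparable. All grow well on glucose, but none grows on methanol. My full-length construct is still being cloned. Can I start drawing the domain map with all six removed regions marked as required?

Scoring failed rescue as lost function works only if the intact gene would rescue, and yours probably will not. Native MPP1 is strongly induced by methanol, while TDH3-driven supply can drop. In C. boidinii, expect no methanol growth from one such copy, even at full length. Your plates cannot yet identify any required region.

The simplest fix is to rebuild everything, including full-length MPP1, under the native promoter.

If you need TDH3, first compare one, two and three verified full-length copies with a native-promoter complement. Measure MPP1, alcohol oxidase, DAS and FLD1 RNA before the shift and hourly for four hours, relative to ACT1 and the glucose-grown control. Follow growth for several days and assay supernatant formaldehyde with Nash reagent. Lingering formaldehyde suggests imbalance, while none in a stalled culture suggests little methanol oxidation.

Even three copies may give only slow growth, and rescue does not guarantee a normal response to methanol concentration. Few strains have been characterized, so establish full-length rescue yourself, then compare truncations at that dosage and confirm that each protein accumulates.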